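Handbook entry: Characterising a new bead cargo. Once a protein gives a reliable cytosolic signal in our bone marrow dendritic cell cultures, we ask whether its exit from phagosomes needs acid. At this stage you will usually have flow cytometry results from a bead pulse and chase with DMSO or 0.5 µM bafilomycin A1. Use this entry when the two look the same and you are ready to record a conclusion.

1. Record only that strong acidification seems unnecessary. This dose can spare a slight pH drop that still allows exit. Evidence is limited and differs across labs, so check each culture system.

2. Follow matched pHrodo beads throughout the chase, including in untreated cells, because dose cannot establish neutralisation. Exclude surface beads by antibody staining on ice and promptly read live, cold samples.

3. Calculate (drug − baseline)/(DMSO − baseline), since comparison with DMSO alone conceals small rises. Absolute pH requires ionophore calibration in known buffers.

4. Repeat the exit assay with ammonium chloride alongside both original conditions, because a weak base can remove acidity that bafilomycin leaves. Maintain the lowest dose that flattens pHrodo, and verify reporter function.

5. Dilute cargo at constant total protein and compare one-bead cells, because similar percentages can mask large delivery differences.

6. Call acidification dispensable, within that sensitivity, if exit survives both agents with verified neutralisation. A block by both supports dependence. A block by base alone suggests a role for mild acidity without proving it, because the base also affects compartment size and trafficking.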